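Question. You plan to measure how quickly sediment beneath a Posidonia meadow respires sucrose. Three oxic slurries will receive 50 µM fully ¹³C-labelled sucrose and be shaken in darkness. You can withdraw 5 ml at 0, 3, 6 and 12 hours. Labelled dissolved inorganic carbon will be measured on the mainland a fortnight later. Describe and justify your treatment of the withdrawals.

Model answer. Each withdrawal is a working reaction mixture that will go unmeasured for two weeks. Unless its catalysts are stopped, such a mixture drifts towards its products. Medicago roots, for example, cut up applied chitin fragments within minutes, so the recorded dose soon ceases to describe what is in the well.

Here the catalysts are sediment microbes, and the product is the very thing being measured. The sucrose holds 600 µM ¹³C, so respiring just a tenth in storage adds 60 µM. This would depress the estimated rate if it affected early samples, and exaggerate it if it affected late ones.

I would seal 3 ml in a gas-tight, nitrogen-flushed vial with at least 50 µl of saturated mercuric chloride. Because metabolism can survive even that dose, I would immediately freeze the other 2 ml, unpoisoned, at −20 °C at all four times. Gas chromatography–mass spectrometry with salinity-matched standards would give the labelled sucrose remaining. Each molecule lost can supply at most twelve labelled carbons, so I would discard and report any vial whose ¹³C above natural abundance exceeded that allowance by more than the combined measurement error.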